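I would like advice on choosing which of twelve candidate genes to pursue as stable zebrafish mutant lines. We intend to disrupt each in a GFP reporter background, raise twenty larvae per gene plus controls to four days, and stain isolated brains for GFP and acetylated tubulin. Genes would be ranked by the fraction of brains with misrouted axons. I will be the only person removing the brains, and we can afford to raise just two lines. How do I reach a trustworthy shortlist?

Your ranking needs enough intact brains per gene, and dissecting over 240 would be the bottleneck. Try releasing them in batches, as zebrafish this old can fall to pieces around the brain after the following treatment.

1. Anesthetize about ten leftover larvae and fix them overnight in the cold room in PBS containing 1% Triton X-100 and 2% trichloroacetic acid.
2. Wash well, then rock for 10–20 minutes in PBS with collagenase at 1 mg/mL.
3. Halt digestion with PBS-Triton washes when the bodies start to give way, or at 20 minutes, and free the brains by gentle swirling.
4. Record how many are whole. There is no established recovery rate, and yours determines how many larvae to raise.
5. Stain them with a few routinely fixed, hand-dissected siblings. Expect your two antibodies to show cell bodies and fine projections.

If your tracts are scorable only after dissection, dissect in stages. Once the trial gives adequate numbers, structure and staining, run one tube per gene, score blind, and pursue the two genes that most clearly exceed controls.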